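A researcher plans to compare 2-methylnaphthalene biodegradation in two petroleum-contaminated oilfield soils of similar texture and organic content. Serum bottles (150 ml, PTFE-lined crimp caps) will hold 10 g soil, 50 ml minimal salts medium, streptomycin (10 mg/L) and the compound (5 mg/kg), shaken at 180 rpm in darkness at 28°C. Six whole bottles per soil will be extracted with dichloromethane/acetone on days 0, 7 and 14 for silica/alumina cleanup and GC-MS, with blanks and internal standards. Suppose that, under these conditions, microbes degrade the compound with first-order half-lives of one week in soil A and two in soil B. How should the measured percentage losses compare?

Extracting a whole sealed bottle recovers the parent compound from both the water and the soil, so movement between those phases does not count as loss. Internal standards correct for losses during workup, and comparison with each soil's day 0 bottles allows for differences in initial recovery and any compound already present. GC-MS therefore follows how much 2-methylnaphthalene remains.

The compound is fairly volatile, and no sterile controls are listed, so could evaporation be mistaken for degradation? Its dimensionless air-water partition coefficient is roughly 0.02. With about 95 ml of headspace over 50 ml of medium, only around 4% would be in the gas phase even without soil, and sorption lowers that considerably. The PTFE-lined crimp caps limit escape, and each bottle stays closed until it is sampled. Darkness prevents photolysis, and the compound does not hydrolyse. Any decline in extractability over two weeks should be small with this solvent mixture and similar in soils of similar texture and organic content. These losses are too small to obscure a twofold difference in rate.

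The measured losses should therefore follow first-order decay, in which the fraction remaining is 0.5 raised to the power of the elapsed time divided by the half-life.

**Soil A should lose about 50% by day 7 and 75% by day 14. Soil B should lose about 29% by day 7 and 50% by day 14.** Of the 50 µg added per bottle, roughly 25 and then 12.5 µg will remain in A, compared with 35 and then 25 µg in B.

Soil A thus leads by about 21 percentage points on day 7 and 25 on day 14, which six replicates should readily resolve at ordinary analytical precision. Although its rate constant is twice as large, its percentage loss is only about 1.7 and then 1.5 times that of B, because it has progressively less compound left to degrade.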